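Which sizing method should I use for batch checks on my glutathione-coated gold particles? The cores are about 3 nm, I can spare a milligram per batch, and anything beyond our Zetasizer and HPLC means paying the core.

Use size-exclusion chromatography on your HPLC. It takes only tens of micrograms and picks up small shifts, broadening and dimers more reproducibly than DLS at this size. You may need to buy a column, but running costs are low after that.

Choose an aqueous column with pores around 125 to 200 Å, or a Superdex 75 or 200 Increase if you can respect its lower pressure limit. Start with 20 to 50 mM phosphate and 150 mM NaCl near pH 7, at about 0.5 mL/min for a 7.8 to 10 mm bore. The salt limits charge effects that would distort elution. Inject 10 to 20 µL at 1 mg/mL and monitor 280 and 520 nm, since relatively stronger absorbance at 520 suggests larger cores. On the first run, compare peak area with and without the column to make sure gold isn't sticking.

Record retention time, peak width and the percentage eluting early, and set acceptance limits from your first five or so good batches. Protein standards track column drift and give an apparent hydrodynamic diameter, which will exceed the core size because it includes the coating. I'd pay for TEM once to anchor a reference batch, then run an aliquot of that alongside each new one.

The Zetasizer is still useful for spotting large aggregates that a column would trap. Measure about 0.5 to 1 mg/mL in filtered buffer in a low-volume cuvette, before and after filtering the sample. Traces of dust or aggregate can dominate the signal, so don't reject a batch on Z-average alone.

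If the particles stick or a column is beyond the budget, native PAGE beside your reference batch is a cheap alternative, provided you can borrow a gel tank. Glutathione gold separates well and the bands are visible without staining. Go back to TEM only when the synthesis changes or a batch looks different.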